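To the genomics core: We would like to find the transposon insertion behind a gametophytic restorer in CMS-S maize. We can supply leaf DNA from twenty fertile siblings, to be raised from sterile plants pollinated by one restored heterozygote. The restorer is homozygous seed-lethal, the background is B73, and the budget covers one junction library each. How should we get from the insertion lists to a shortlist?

Thanks for the details. The step to decide carefully is how much agreement to demand among samples. Any absolute entry requirement loses the true cases that happen to lack the property tested. Electrophysiologists face this with tiny tumour-derived cells, where leak distorts the voltage at which a current reverses, and insisting on the textbook value would probably reject many good recordings.

For you, the tempting requirement is presence in all twenty. One unusual sibling would then remove the causal insertion, leaving an empty or misleading list.

Such siblings do occur in CMS-S maize. Loss of function at many loci restores pollen, and your cross selects any grain with a new restorer. The resulting plant is fertile without your insertion, however deeply we sequence.

We suggest keeping insertions present in at least seventeen of twenty. That retains the right one about 97% of the time if 6% of plants are exceptions, a provisional rate to update as you genotype. We'll rank by concordance and keep near misses. Please confirm noncarriers by PCR and cross them to a known CMS-S heterozygote. Normal kernels indicate a different restorer and leave the candidate standing. About half defective kernels indicate the same gene and count against it.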